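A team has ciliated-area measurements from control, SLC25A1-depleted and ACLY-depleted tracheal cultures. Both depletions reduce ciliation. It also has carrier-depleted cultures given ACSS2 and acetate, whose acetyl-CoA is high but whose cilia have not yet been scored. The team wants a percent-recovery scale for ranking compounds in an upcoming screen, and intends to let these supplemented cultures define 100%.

Each acetyl-CoA reading sums material made from citrate, C, and from other sources including acetate, A, so T = C + A. Ciliation is some function F(C, A). Inferring F from T requires the sources to be interchangeable. Yet in carrier-depleted airway cells, ACSS2 with acetate can raise T while lowering F. Whether separate pools or overexpression causes this is unsettled.

Now let K be knockdown ciliation, P the positive control and X a treated culture:

Recovery = 100 × (X − K)/(P − K).

If P falls below K, the denominator turns negative and the ranking reverses. Therefore, define P using undepleted cultures.

To show that the defect is reversible, restore C. Express SLC13A5 so citrate can enter, compare with and without citrate, and confirm that cellular citrate increases. Expect a score between 0 and 100 with citrate, and near zero without. Also compare wild-type carrier with equally expressed, transport-dead R282H. Score ciliation at about three weeks.

Evaluate the bypass on this corrected scale, varying enzyme and acetate separately in both backgrounds and permitting negative scores.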